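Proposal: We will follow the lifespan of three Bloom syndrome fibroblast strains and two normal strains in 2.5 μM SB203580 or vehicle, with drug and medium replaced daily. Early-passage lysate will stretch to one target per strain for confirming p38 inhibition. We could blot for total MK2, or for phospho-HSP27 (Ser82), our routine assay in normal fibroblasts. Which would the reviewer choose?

Review: Drug decay is the obvious concern in so long an experiment, but daily replacement takes care of it. I am more interested in the idea of taking an indirect assay from healthy cells into mutant ones. A signal two steps below an enzyme reports on that enzyme only while nothing else sustains it, and the balance of inputs can differ between cell backgrounds.

Here p38 activates MK2, and MK2 phosphorylates HSP27 at a site that other kinases can also use. If the Bloom cells maintain that phosphorylation without MK2, you would underestimate inhibition and might discard a sound lifespan experiment. This is only a suspicion for Bloom syndrome. In Rothmund–Thomson fibroblasts, however, phospho-HSP27 can stay undiminished under SB203580 with p38 blocked, although it falls in normal cells. The evidence is limited and the reason unknown.

Spend the lysate on total MK2, since it is p38's direct substrate. Harvest paired vehicle and drug cultures of all five strains while they are young and cycling. Resolve the 45–50 kDa region well, and choose a loading control that runs elsewhere. Look for a doublet in each vehicle lane, because without one the test is inconclusive. Count a strain as inhibited when the drug removes the upper, activated band and leaves the lower one.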